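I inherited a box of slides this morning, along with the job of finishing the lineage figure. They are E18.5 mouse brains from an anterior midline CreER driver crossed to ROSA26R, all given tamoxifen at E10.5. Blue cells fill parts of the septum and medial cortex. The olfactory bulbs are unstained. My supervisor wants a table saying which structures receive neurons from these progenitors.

I can enter the stained structures as receiving cells. I cannot enter "no" for the bulb, because unrecombined descendants, or ones with no detectable lacZ, would look exactly like this.

The single pulse worries me most. It covers about E11 to E12.5, and bulb progenitors might express the driver only earlier. ROSA26R itself can stain the bulb, along with most adult forebrain neurons, given the right Cre. I will check when Cre is active, add E8.5 and E9.5 litters, and find out whether the driver still has a neomycin cassette that needs removing.

Could the reporter also be failing me? The picture differs from lab to lab. It seems incomplete in Fgf8-CreER and Fgf17-CreER neurons even at my age of collection, though that is only qualitative and has no known explanation. I need my own comparison. I will order Tau-lox-STOP-lox-mGFP-IRES-nLacZ for a parallel cross, with identical dosing and matched E18.5 sections. It will not show progenitors, so ROSA26R stays.

Bulb neurons found only with Tau would implicate the reporter, once I have checked uninjected controls and Cre in situs. For now, the bulb row reads "none detected with this driver, E10.5 tamoxifen and ROSA26R."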